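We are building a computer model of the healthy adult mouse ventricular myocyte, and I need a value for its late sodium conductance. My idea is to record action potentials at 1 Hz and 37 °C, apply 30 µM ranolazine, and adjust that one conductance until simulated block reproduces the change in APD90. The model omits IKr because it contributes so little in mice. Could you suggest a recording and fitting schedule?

Collect your fitting data with 10 µM eleclazine. Ranolazine at 30 µM is likely to increase APD90 while reducing late sodium current, so your fit would push the conductance toward zero or below. Leaving out IKr does not make the drug selective, since it presumably acts on other currents that remain unidentified. Eleclazine is more selective and shortens APD90 in healthy mouse cells, which argues for a nonzero basal conductance.

First, record action potentials before and during eleclazine, with vehicle recordings of equal length to reveal drift. Express each response as 100 × (drug APD90 − baseline APD90)/baseline APD90.

Next, measure fractional block at that concentration. Deliver one-second pulses from −120 to −20 mV at ten-second intervals, subtract the trace obtained with N-methyl-D-glucamine replacing sodium, integrate between 350 and 800 ms, and normalize to capacitance.

Finally, impose that fractional block in the model and fit the conductance to your observed shortening. Existing evidence is narrow, so use your own effect sizes and test other pacing rates before simulating them.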